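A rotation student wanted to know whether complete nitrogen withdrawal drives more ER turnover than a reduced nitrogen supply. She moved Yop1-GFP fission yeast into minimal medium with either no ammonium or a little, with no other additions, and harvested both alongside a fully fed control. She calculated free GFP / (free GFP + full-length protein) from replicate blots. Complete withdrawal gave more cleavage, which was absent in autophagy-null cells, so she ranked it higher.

Her reading is sound. Cleavage can misrank treatments when one of them inhibits vacuolar proteolysis, as DTT can, because delivered reporter then remains intact. Such a comparison calls for imaging delivery or counting cargo-containing autophagosomes. Her cultures differed only in ammonium supply and received no DTT, so that concern does not arise.

She should keep the same ratio, use unsaturated exposures, subtract the fed control and show the variation between replicates. She can then report greater ER turnover after complete withdrawal at the time sampled, without adding electron microscopy.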